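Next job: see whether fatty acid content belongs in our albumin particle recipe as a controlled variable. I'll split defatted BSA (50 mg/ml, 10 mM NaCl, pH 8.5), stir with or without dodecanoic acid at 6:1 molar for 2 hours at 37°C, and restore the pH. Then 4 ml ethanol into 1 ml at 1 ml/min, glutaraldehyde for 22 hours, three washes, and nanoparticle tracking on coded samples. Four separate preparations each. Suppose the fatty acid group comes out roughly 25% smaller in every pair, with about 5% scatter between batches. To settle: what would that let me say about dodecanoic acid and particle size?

A 25% drop against 5% batch scatter, repeated in four coded pairs, is well beyond preparation noise. Could the warm stirring be damaging the albumin and setting the size? That would need appreciable unfolding or aggregation, differing between the arms. BSA only starts to unfold substantially at roughly 55 to 60°C, and at pH 8.5 in low salt its strong negative charge keeps the molecules apart, so two hours at 37°C is mild. Both arms also get the same stirring and warming. Six dodecanoates per albumin is about what its binding sites hold, and binding at that level stabilises the fold. Handling damage is therefore not a credible explanation.

I could say that loading defatted BSA with dodecanoic acid at 6:1 makes the particles about 25% smaller in this recipe, although the size measurement alone would not tell me the mechanism. That is roughly five times my batch scatter, so fatty acid content belongs in the recipe as a controlled variable. I'll specify defatted BSA and a fixed loading ratio.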